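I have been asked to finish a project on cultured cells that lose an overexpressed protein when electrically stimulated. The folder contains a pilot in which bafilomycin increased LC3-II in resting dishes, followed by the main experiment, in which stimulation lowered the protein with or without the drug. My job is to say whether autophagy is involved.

Ordinarily I would trust that pilot and exclude autophagy, but those dishes never received current, which can wipe out most signs of the block. I therefore need stimulated and sham dishes, both continuously in bafilomycin, beside a vehicle sham. I'll harvest right as stimulation ends, because waiting might restore the markers, and compare LC3-II corrected for loading. If the drug's increase largely disappears with stimulation, I can't label the protein loss autophagy-independent. Support for this effect is slim, so if the increase holds here, I'll interpret the experiment normally.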